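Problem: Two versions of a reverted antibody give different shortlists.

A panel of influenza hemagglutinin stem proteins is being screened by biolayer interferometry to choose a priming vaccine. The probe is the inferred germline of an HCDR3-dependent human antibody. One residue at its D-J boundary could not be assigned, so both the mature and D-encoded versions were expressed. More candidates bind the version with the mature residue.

Better binding does not make that probe representative. Vaccinees generate their own junctions, and both residues may be uncommon in them.

Search deep heavy-chain repertoires from several unexposed donors, using naive B cells because influenza exposure is widespread. Match the reverted stretch from the D motif to the end of HCDR3, with spacing fixed and any amino acid allowed at the unassigned site. Tally the residues there, counting each clonotype once per donor. Rebuild the probe with the commonest, even if your shortlist shrinks. Treat the choice as uncertain if counts are low, nearly tied or driven by one donor.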